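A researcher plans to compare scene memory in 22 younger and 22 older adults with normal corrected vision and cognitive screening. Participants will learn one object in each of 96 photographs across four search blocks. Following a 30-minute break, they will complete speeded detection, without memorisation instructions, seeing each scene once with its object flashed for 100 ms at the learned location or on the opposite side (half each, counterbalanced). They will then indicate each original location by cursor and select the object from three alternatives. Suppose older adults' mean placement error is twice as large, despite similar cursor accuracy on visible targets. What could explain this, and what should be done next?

Your cursor control makes pointing difficulty unlikely, but the detection task does more than measure speed. It refreshes half the locations and supplies a competing location for the rest, and older adults may confuse those sources more often. A few opposite-side placements can inflate a mean. As a rough illustration, if typical error is 2° and the alternative location is 15° away, doubling it would require extra swaps on about 30% of opposite-side scenes. That is a lot for one incidental 100 ms flash following four learning blocks, so interference is more likely a contributor than the whole explanation.

Older adults might also have learned less initially. Their search curves will help you assess this, although successful search does not guarantee precise recall.

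The likeliest explanation is a real age-related weakening of explicit object-location memory, through poorer precision, more forgotten associations, or both. First split errors by detection condition, where I expect the gap to persist in both halves. Then separate near misses, guesses and placements at the flashed location, and relate these to object recognition and the detection benefit, which may be preserved. In a follow-up, omit some scenes from detection and test a subset immediately after learning to distinguish encoding, forgetting and interference.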